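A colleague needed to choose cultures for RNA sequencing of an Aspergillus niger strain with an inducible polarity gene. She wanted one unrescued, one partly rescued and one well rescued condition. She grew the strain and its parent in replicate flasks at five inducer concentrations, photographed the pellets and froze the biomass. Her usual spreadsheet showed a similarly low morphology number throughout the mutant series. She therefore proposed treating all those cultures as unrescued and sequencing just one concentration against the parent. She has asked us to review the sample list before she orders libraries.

Hold the order, because the spreadsheet does not establish that these cultures are alike. Morphology number is 2√A × S / (√π × D × AR), where A is area, S is solidity, D is maximum diameter and AR is aspect ratio. For an approximately elliptical pellet, size drops out and leaves about (S/AR)^1.5.

Evenly stunted hyphae make a fairly smooth pellet. If normal hyphae return in patches, the gaps between them reduce solidity, which can cancel the gain from becoming rounder. The partly rescued cultures she wants could be among those she plans to omit. She should redo the selection as follows.

1. Plot diameter, area, aspect ratio, solidity and morphology number in separate panels against concentration, showing each flask and the matching parent. Look especially for aspect ratio and solidity falling together.
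2. Use outlined images to set area cutoffs for debris, dispersed mycelium and pellets. Exclude mats, then calculate 100 × pellet area / total fungal area to obtain the pelleted percentage.
3. Subtract the matched parent's value from each measurement and compare adjacent concentrations. Base the intervals on flasks.
4. Where measurements conflict, examine the pellet edges at high magnification. Decide whether lower solidity comes from healthy hyphae, damage or a bad outline. This matters most, since it determines whether the same change counts as recovery or deterioration.
5. Rank concentrations by their gaps in diameter, aspect ratio and pelleted percentage. Area adds little to diameter, and solidity belongs only if the images show it tracking recovery. Record ties, conflicts and persistent defects.
6. Compare that order with hyphal length and length per branch in young growth on agar.

She can then choose low, intermediate and high rescue conditions, if distinct levels exist, each with its parent control. Patchy regrowth has only visual support from work on one gene, so her own images must settle whether it applies.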